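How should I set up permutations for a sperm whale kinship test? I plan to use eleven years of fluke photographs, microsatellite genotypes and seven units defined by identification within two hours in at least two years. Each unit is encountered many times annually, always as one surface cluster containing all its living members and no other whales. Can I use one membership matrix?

**Best answer:** Eleven years under a rule that never drops a link is reason to pause. Accumulated connections can conceal changes in who lives with whom. In sperm whales, that can lump gradually merging units, or matrilines that are often apart, and so dilute within-unit relatedness.

For that to happen, however, the lumped subsets must spend some of the record apart. Yours are complete and on their own at every encounter, from the first year onward. Any one year would give the same groupings as the pooled record.

Use the seven units as they stand. Code each pair as sharing a unit or not, and compare that matrix with pairwise relatedness. Permute whale identities, moving rows and columns together, and report the within-unit and between-unit means with the test.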